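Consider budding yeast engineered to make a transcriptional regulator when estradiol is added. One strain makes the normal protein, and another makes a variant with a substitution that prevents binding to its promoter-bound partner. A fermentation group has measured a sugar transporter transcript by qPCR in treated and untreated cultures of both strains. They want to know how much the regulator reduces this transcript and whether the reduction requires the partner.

Model the induced transcript level as a product of the strain's starting level b, a shared induction effect d, and the expressed protein's own effect f. Dividing by the untreated level cancels b, leaving

L = log2(induced/uninduced) = log2(d) + log2(f).

Call log2(f) W for the normal protein and M for the variant. Subtracting one strain from the other cancels d but yields W − M. This equals W only if the variant does nothing, which losing one binding surface cannot guarantee. If, hypothetically, W = −1 and M = +1, twofold repression appears fourfold.

Two measurements cannot determine three unknowns. Add a strain inducing a neutral protein, such as GFP, from the same vector, so that L(GFP) estimates log2(d). Then

W = L(normal) − L(GFP), and M = L(variant) − L(GFP).

Estimate both from independent cultures and test each two-sided. Negative W with zero or positive M supports partner-dependent repression. Similar shifts suggest partner independence or expression stress.

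Positive M can occur with YAP1 mutants in Merkel cell carcinoma. Its value for this yeast regulator has to be measured.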